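Does the right size mean the right molecule?

After DNA damage, some cells lose focal adhesion kinase while a smaller band grows on the antibody blot. It looks like a breakdown product, but is FRNK, a newly synthesised protein matching the kinase's tail.

In material infected with the virus LCMV, viral RNAs of 21–23 nucleotides are readily counted as small interfering RNAs. Other fragments, probably from messenger RNA ends, overlap that range and can swell the total. In both cases, sizing lets a relative pass as the expected molecule.

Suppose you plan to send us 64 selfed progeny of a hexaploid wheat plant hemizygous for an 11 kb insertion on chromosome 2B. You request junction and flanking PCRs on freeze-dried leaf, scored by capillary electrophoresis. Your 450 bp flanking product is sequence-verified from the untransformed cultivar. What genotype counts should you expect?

Normal inheritance gives about 16 noncarriers, 32 hemizygotes and 16 homozygotes. However, our instrument, like the blot and the read filter, sorts by size, and the homeologous sites on 2A and 2D may also yield 450 bp. PCR adds a twist, because these relatives may amplify only when both 2B targets are interrupted and no longer compete. Your untransformed control would miss this, and our report could list about 48 hemizygotes and no homozygotes.

We can't predict which primer pairs will do so. Please treat two-band calls as provisional, and order sequencing of the flanking product from those same plants. Reads matching 2A or 2D indicate probable homozygotes. In that case, add 3' mismatches against those copies, confirm that only the suspected homozygotes lose the band, and keep one as a negative control. If reads match 2B and homozygotes are still missing, suspect an abnormal insertion and submit another event.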